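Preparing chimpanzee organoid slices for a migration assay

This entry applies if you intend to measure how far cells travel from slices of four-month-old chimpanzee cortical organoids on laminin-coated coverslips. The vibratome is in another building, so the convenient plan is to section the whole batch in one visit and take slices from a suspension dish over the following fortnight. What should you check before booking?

Check the gap between cutting and plating. Human brain organoid slices attach to coated glass in chips when fresh, but fail after days of floating. That is not established for chimpanzee tissue on coverslips, but a stockpile would put your whole batch at risk.

Leave the organoids whole, even if some core tissue dies. Cut 200–250 µm slices, rest them in the incubator for 1–3 hours, and plate. Keep any that lose their centres, since human cortical rings attach and sprout. Book the vibratome for each day on which you will plate.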